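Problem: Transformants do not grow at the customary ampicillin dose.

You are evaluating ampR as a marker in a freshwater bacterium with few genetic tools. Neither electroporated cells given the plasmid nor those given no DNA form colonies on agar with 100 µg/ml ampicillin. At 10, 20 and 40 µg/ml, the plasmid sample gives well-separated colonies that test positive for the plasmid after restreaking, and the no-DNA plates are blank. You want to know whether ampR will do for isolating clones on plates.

The plates at 10–40 µg/ml already show clean selection, with verified transformants and no background. Screening carbenicillin and broth matters when a gene gives no advantage with the first drug on agar, because rejecting it then could waste a usable marker. Here ampicillin works, so that extra screening is unnecessary. The customary dose simply exceeds the protection that the gene gives this host. Keep ampR, pour fresh plates at 20 µg/ml ampicillin, and carry on isolating clones with your usual no-DNA control.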